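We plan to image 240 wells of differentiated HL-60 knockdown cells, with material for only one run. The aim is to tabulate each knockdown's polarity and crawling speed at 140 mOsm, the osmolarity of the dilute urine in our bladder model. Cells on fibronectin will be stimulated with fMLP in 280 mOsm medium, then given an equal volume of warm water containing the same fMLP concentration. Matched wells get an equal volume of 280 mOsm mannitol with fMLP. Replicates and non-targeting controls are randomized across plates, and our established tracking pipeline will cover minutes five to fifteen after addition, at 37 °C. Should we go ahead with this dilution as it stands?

First we check the arithmetic. Equal volumes of 280 mOsm medium and water give 140 mOsm, while the mannitol wells stay at 280. Both additions contain fMLP at the existing concentration, so neither changes the stimulus.

Water also halves the salts, glucose and buffer, including the calcium and magnesium that support adhesion to fibronectin. But the mannitol solution dilutes all of these equally, and adds the same volume with the same fluid disturbance. The difference between matched wells therefore isolates osmolarity well. Warm additions limit any temperature step, and randomization keeps plate effects from masquerading as knockdown effects.

Could the cells burst? Halving osmolarity would at most roughly double their water volume, and neutrophil-like cells have considerable spare membrane in surface folds, as well as regulatory volume decrease. Widespread lysis is unlikely, and pockets of nearly pure water should be brief as the liquids mix.

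The more serious thought is that swelling raises membrane tension, which suppresses protrusion, so cells may round up and slow or stop. With only one run, that would worry us if we needed vigorous crawling to dissect some other process. Here, though, we want to tabulate polarity and speed at 140 mOsm, a value set by the bladder model. A knockdown that stalls there has given us a valid entry, and its mannitol wells tell us whether it could crawl otherwise. A gentler dilution would answer a different question.

Finally, cells may still be recovering their volume between minutes five and fifteen. Every well gets the same window relative to addition, so the measurements are comparable as descriptions of the early response, and the tracking pipeline is already established.

None of these risks seriously threatens the table we want, so we should go ahead with the dilution as it stands.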